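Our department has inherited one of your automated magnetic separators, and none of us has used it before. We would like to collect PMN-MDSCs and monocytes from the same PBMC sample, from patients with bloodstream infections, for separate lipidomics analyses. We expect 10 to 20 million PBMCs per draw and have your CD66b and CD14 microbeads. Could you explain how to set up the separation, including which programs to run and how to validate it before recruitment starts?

Select CD14 cells first, then CD66b cells from the negative fraction. In sepsis, some monocytic cells can carry low levels of CD66b, so starting with CD66b risks mixing their lipids into your PMN-MDSC fraction. I'm assuming an autoMACS Pro, so check the program names if your model differs. Install fresh columns and run a rinse before starting.

Use fresh PBMCs, ideally within two hours of collection, as PMN-MDSCs tolerate freezing poorly. Remove platelets with a 200 g wash and filter at 30 µm. Add 80 µL buffer and 20 µL CD14 beads per ten million cells, refrigerate for 15 minutes, wash and run Possel. Pellet the negative fraction, label cold according to the CD66b datasheet and run Posseld, the double-column program for rare cells. Rinse between separations, and try Possel_s if recovery is poor.

Practise on healthy blood, then validate on three to five patients, since healthy donors have few low-density neutrophils. Count every fraction and stain for CD66b, CD15, CD14, CD10, CD16, CD41 and viability, aiming for at least 90% purity. Carryover is hard to predict, so plot CD66b against CD14 to distinguish CD66b-high granulocytes from CD14-bright monocytic cells. Check both products, since neutrophils can also express some CD14 and contaminate the monocytes. Expect roughly one to four million monocytes, but highly variable neutrophil yields, so agree a minimum input with your lipidomics facility. CD66b captures both immature and activated mature neutrophils, so record that mix and confirm T-cell suppression before calling them PMN-MDSCs.

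Finally, wash in protein-free PBS, snap-freeze counted pellets and submit a cell-free run with beads as a blank, because BSA and detergent residues add background.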